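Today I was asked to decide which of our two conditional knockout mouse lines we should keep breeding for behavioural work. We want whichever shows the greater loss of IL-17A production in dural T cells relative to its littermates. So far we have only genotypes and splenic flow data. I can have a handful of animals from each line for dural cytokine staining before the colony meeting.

I should stimulate the duras undigested and make suspensions afterwards. Dissociating first reportedly leaves far fewer cells alive after stimulation, and a percentage drawn from sparse survivors could make me retire the wrong line. Each whole membrane will get four hours with PMA, ionomycin and brefeldin A, then thirty minutes with collagenase D and DNase I, both at 37°C, before staining. Nobody has put a number on this single-lab observation that I know of, so I'll first try both orders on spare littermates, checking viability, live T cell numbers and IL-17A above background.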